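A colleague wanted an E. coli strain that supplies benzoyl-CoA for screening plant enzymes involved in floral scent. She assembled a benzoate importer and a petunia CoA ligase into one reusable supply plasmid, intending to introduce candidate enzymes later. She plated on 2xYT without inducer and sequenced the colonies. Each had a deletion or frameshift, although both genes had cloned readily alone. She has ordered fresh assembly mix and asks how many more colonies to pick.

She should change the plasmid before picking more. Her design imports and activates benzoate but offers no way to get the CoA back. Omitting inducer does not make it silent, since promoters leak, and the yeast extract in 2xYT can supply traces of benzoate derivatives. E. coli cannot metabolize benzoyl-CoA, so even slow production could drain its small CoA pool. Cells with broken inserts would then be the ones that form colonies, however fresh the assembly mix.

I recommend the following steps.

1. Inspect every planned plasmid, including intermediates, for importer and ligase together without a route that releases CoA. Count the medium as a source of substrate.
2. Choose a consumer that can work during cloning. Her own downstream enzyme would normally be preferred, but a scent-forming acyltransferase will not help if it needs an alcohol the host lacks. Biphenyl synthase is an option because it uses the host's malonyl-CoA and releases CoA. It can be slow, since it only has to keep up with a trickle.
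3. Put that gene on the supply plasmid before or during the step that joins importer and ligase. The three-gene construct may well be easier to recover.
4. Sequence the new clones and assay thioester formation, since a dead ligase could also permit survival.
5. Check uptake by comparing growth with an importer-free control over a range of benzoate concentrations, with and without inducer. Greater sensitivity points to a working importer, and greater sensitivity without inducer reveals leak.

The evidence for this rescue is qualitative, and the CoA explanation has not been measured directly, so there is no sound colony number to give her. Defined medium and tighter repression are reasonable but untested alternatives. Recovering and plating her original assembly on defined and rich media in parallel would help check the explanation.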